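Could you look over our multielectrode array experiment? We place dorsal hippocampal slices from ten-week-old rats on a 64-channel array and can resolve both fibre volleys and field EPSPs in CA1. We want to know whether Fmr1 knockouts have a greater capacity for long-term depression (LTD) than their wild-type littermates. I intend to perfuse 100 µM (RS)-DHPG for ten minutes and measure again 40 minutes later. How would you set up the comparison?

I would change the concentration first. Whatever electrodes you use, 100 µM sits near the dorsal EC50 of roughly 120 µM and reveals about half the available LTD. A knockout that was merely more sensitive would appear to have more capacity.

Make 1 mM your main condition and check it against 3 mM. If tissue allows, add vehicle, 10, 30, 100 and 300 µM, with one treatment per identically cut slice. Dissolve the powder directly in saline that day and check the pH.

At both time points, stimulate from one to ten times threshold and regress EPSP slope on volley amplitude. LTD is the percentage drop in that gradient. Average your stratum radiatum channels within each slice.

Fit LTD = maximum × C^h / (EC50^h + C^h) against concentration C with h unconstrained. Test genotype effects on maximum and EC50 separately with extra sum-of-squares F tests.

This range has slim support and could shift in knockouts, so require agreement between your top two concentrations and a tight plateau estimate. Also check millimolar specificity through volley stability and combined mGlu1 and mGlu5 blockade.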